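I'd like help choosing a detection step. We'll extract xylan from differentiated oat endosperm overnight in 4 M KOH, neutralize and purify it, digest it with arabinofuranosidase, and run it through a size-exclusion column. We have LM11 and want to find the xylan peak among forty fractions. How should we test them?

You'd be locating a polymer through one kind of binding site, and anything covering that site could make a full fraction seem empty. Antibodies can overlook assembled membrane channels on blots, possibly for that reason. In oat sections, LM11 leaves three to four layers under the aleurone nearly blank after arabinofuranosidase, until urea and NaOH expose them. Acetyl esters are the probable obstacle, although alkali also breaks ferulate links and loosens walls.

All of those explanations need esters or a wall, and your material will have neither. Overnight KOH hydrolyzes the esters, and purification leaves the wall behind.

An ordinary ELISA will do. Coat wells with diluted fractions, block, apply LM11 and a secondary, and locate the peak against a buffer blank.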